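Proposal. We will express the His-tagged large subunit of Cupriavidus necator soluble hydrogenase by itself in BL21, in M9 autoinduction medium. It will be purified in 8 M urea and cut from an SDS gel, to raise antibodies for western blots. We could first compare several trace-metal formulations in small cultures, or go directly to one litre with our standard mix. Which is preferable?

Review. Inclusion bodies, the obvious concern with a lone subunit, are no obstacle when purification is in urea.

Using a stock metal recipe for a new metalloprotein would ordinarily give me pause, since the best dose travels badly between systems. With HypA and HypB, active soluble hydrogenase may need only 1 µM nickel, while IPTG-induced regulatory hydrogenase can benefit from 100 µM. Reports conflict without explanation, so anyone seeking active enzyme should check at least that span in their own strain.

That problem, however, requires an active site to be assembled. You supply neither partner subunits nor their maturation proteins, and your product is an unfolded polypeptide, equally useful whether or not it ever held nickel.

Take the second route. Grow the litre with the standard mix, purify in urea, and judge the preparation by the amount and purity of the band.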